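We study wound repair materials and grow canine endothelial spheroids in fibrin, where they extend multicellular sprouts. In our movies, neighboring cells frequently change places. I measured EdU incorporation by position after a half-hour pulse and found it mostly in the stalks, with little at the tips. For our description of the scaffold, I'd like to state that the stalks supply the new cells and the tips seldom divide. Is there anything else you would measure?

The usual first move is to compare tip and stalk EdU percentages, but these locate replication only. In invading tumor strands, cells can slip forward during G2, making the least-labeled position the busiest site of division. Findings are inconsistent across labs and may not extend to endothelium, so check your sprouts.

Calculate G2/S by position, dividing cells with cytoplasmic cyclin B1 but no phospho-histone H3 by EdU-positive cells. Two-color FUCCI cannot separate these groups. Higher ratios at tips suggest drift. Then base your statement on divisions per cell-hour in your movies.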